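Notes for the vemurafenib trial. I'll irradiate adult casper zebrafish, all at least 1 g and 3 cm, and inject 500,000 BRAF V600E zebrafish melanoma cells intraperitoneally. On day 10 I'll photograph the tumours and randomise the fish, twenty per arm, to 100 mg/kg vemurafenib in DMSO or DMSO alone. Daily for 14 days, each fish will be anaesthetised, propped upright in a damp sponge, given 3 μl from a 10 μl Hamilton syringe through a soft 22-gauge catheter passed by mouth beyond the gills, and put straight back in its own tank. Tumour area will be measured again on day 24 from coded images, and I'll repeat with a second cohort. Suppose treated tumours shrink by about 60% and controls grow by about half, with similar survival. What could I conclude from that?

Let's follow the dose into the fish. For a 1 g animal, we need 100 μg in 3 μl, or about 33 mg/ml, which DMSO can dissolve. Heavier fish need a stronger solution to reach the same dose. Some drug could precipitate in the gut, stick to the catheter, or be regurgitated and lost through the gills. Delivering a small volume beyond the gills limits leakage, and all these losses would weaken the treatment effect, so they cannot explain shrinkage. Escaped drug also stays in that fish's own tank, away from controls.

Next we ask what else the procedure does. Neat DMSO at roughly 3 g/kg can irritate the gut, while daily anaesthesia, the sponge and the catheter can stress fish and affect feeding. Irradiation wears off, potentially allowing graft rejection. But both randomised arms share all of this, and the control tumours grow. To explain our result, these effects would have to be much stronger in treated fish, and similar survival gives no hint of that. It also makes selective loss of fish with large tumours unlikely.

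Finally, we are measuring visible area, so could the drug simply make tumours paler? They would have to fade enough to erase most of their outline. BRAF inhibition tends to promote melanocytic differentiation and pigmentation, which would, if anything, make residual tumour easier to see in a casper fish.

If the second cohort agrees, we can conclude that this oral vemurafenib regimen causes substantial regression of these BRAF V600E grafts over 14 days, without an evident survival penalty. Treated tumours end at about 0.4 times baseline against 1.5 for controls, or roughly a quarter of the control area. That fits BRAF inhibition, though we should report 100 mg/kg as the administered dose and leave absorbed exposure and durability of response open.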